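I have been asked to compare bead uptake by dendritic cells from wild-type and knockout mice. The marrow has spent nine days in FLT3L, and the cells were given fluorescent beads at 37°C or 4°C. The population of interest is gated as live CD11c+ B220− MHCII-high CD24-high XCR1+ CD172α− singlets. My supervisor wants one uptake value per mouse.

A hasty report would wrongly credit precursor uptake to dendritic cells if this were the CD24-low CD172α+ gate. In FLT3L cultures, about half of that cDC2 gate can be CD115+ CX3CR1+ precursors, which eat avidly but prime poorly, so one selects double negatives there.

My cells, though, are CD24-high XCR1+ CD172α− cDC1s, and that mixture lies outside my gate. I will keep the gating as it is, subtract each cold control from its warm sample, and compare genotypes with the mouse as the replicate.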